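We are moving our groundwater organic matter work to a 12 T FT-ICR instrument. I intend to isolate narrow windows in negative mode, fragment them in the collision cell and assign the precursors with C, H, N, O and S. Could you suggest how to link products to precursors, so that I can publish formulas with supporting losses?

Subtract each product mass from each precursor mass in its window, and search a loss list that includes P, Cl and F before applying formula restrictions. Otherwise your losses can only ever agree.

On Orbitraps, some terrestrial organic matter precursors, notably CHOS, match losses containing those elements. The evidence is sparse, and overlapping ions, misassignment or coincidence could be responsible. Whether this happens at FT-ICR resolution is unknown, so check your strong, well-fragmented peaks first.

Publish formulas whose matches agree, label repeatedly contradicted ones uncertain, and claim another element only after confirming it independently.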